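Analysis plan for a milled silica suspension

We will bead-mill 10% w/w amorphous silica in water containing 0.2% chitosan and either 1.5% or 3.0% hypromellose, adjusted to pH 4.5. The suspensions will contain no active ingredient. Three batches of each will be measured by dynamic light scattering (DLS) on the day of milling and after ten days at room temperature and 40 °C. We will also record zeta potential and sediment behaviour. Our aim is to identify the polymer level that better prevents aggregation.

The primary outcome will be the change in Z-average. That outcome would be insufficient for concentrated azelaic acid milled in this vehicle, where micron-sized needles can develop behind satisfactory scattering results and must first be excluded by microscopy. Our solid is amorphous silica, which does not crystallise under these conditions, and there is no drug to come out of solution. The analysis therefore needs no needle screen.

All samples will be redispersed in the same way, diluted in medium of matched pH and ionic strength, and read in triplicate at 25 °C. We will average those readings and treat the batch as the experimental unit. For each storage temperature, we will divide the day-ten Z-average by its starting value and report the mean ratio and range for each polymer level.

Polydispersity, zeta potential and the number of inversions needed to lift the sediment will be secondary outcomes. Any formulation that cakes will be excluded. We will adopt the remaining formulation whose ratios stay closest to one, taking the lower polymer level if they are indistinguishable.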